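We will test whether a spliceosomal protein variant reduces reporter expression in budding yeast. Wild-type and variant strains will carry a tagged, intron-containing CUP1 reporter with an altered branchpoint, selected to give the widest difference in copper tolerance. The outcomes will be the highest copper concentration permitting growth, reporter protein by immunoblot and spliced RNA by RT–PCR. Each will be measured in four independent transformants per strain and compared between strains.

The reporter is being selected on growth alone, although two outcomes require detecting its product. In fission yeast, a weak reporter that performs well on plates can leave even wild type faint on a blot. Whether CUP1 behaves likewise is unknown, so a pilot will determine the construct for protein analysis.

We will blot both strains beside serial dilutions of extract from wild type carrying an efficiently spliced reporter. If wild type is clear and the variant weaker, we will retain the construct. If both are clear and equal, we will investigate other causes of the copper phenotype. Two faint bands will not count as evidence of equal expression.

If both remain faint with increased loading, our first remedy will be to test a graded series of intron strengths in both strains and select an intermediate one, even if it separates growth poorly. RT–PCR will begin with the construct selected for blotting.

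We will fix these assignments before collecting the four replicates, retain the original reporter for copper tolerance and calculate each variant-to-wild-type ratio within a single construct.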